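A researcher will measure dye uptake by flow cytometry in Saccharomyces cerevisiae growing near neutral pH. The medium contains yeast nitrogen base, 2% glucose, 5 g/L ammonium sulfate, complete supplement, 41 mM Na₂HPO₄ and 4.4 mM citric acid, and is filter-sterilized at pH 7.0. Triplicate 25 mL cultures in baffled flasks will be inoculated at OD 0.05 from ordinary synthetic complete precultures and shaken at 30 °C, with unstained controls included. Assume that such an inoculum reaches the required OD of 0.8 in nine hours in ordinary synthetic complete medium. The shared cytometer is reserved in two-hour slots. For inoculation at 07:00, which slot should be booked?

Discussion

Going from OD 0.05 to 0.8 is a sixteenfold increase, or four doublings. Nine hours therefore corresponds to 2.25 hours per doubling, including any lag, and gives 16:00 in ordinary synthetic complete medium. The question is whether that timing transfers to this recipe.

Glucose and nitrogen are ample at such low density, and 25 mL in a baffled flask should be well aerated. The buffer adds 82 mM sodium, a mild load for most laboratory strains and unlikely by itself to cost hours. Citrate binds some metal ions, but its effect is best considered together with the pH.

The pH is the substantial change. Ordinary synthetic complete starts acidic and acidifies further as yeast grows, whereas about 45 mM buffer will hold these dilute cultures near neutrality for much of the run. Yeast imports amino acids, uracil and phosphate largely by using the inward proton gradient, which is much weaker at pH 7. Iron and copper also become harder to acquire, and sodium is less well tolerated. Cells arriving from an acidic preculture must adjust to all of this, so both a lag and slower growth are likely.

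The size of the delay depends on the strain and cannot be calculated from the recipe. As a planning estimate, an extra hour of lag and doublings 20 to 50 percent slower give about 12 to 14.5 hours, placing OD 0.8 between 19:00 and 21:30. Even the milder case leaves the cultures near OD 0.4 at 16:00 and still short at 18:00, when the obvious slot would end.

Book 20:00 to 22:00, which also leaves some room for staining. It is very likely that 16:00 is too early, but only moderately likely that this particular window is right. Before the measurement day, follow the OD of one flask of the buffered medium, inoculated from the same kind of preculture, and move the reservation if it reaches 0.8 at a clearly different time.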